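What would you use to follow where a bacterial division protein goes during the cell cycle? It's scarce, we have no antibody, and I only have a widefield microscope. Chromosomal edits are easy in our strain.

I'd fuse mNeonGreen to the gene at its native locus and do live time-lapse imaging. It's bright, monomeric and fast-maturing, and native expression avoids the artefacts of overproducing a division protein. Widefield suits cells this thin.

1. Tag each end separately with a flexible linker of 10 to 15 residues, preserving any signal peptide and overlapping genes. For a periplasmic tag, use superfolder GFP or mCherry.
2. Check that growth, cell length and septum placement match the parent with the fusion as the only copy.
3. Image exponential cells on a 1 to 1.5% agarose pad in defined medium at growth temperature, since LB is autofluorescent.
4. Use a 100x oil objective of about 1.4 NA and your most sensitive camera. Start with low illumination, 200 to 1,000 ms exposures and 10 to 20 frames per cycle, alongside phase contrast and an untagged control.
5. Add a red division marker, such as ZapA-mCherry if your species has ZapA, to time arrival at the septum.

If bleaching defeats the movies, take single long exposures of several hundred cells and sort them by length into a demograph in MicrobeJ, which gives you the cell cycle from snapshots.

If the signal barely exceeds autofluorescence, switch to HaloTag with JF549 or JF646, washing out free dye thoroughly. If both terminal fusions impair function, try inserting the tag into a surface loop.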